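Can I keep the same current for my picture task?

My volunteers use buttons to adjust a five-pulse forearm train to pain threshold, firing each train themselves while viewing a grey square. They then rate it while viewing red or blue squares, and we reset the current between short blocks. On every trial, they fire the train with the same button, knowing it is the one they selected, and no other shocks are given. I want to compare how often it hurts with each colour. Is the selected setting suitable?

A self-set threshold records how a stimulus feels when the person controls it and knows what is coming. It becomes misleading when testing changes those conditions, typically because a computer delivers the stimulus unpredictably among painful trials. It can then hurt on most trials, even with a lower target and fewer pulses, and recalibrating does not remove the difference.

Your volunteers, however, fire the same known train themselves throughout, with no stronger shocks in between. Control and predictability are unchanged, and there are no added painful trials to sensitize them. So yes, use the selected current and all five pulses. Reducing either would just push the sensation below the threshold you wanted.

Counterbalance the colours, keep the stimulus identical for both within each block, and continue resetting between blocks to follow ordinary drift. For each volunteer, calculate the proportion called painful with red minus the proportion with blue. Report the mean difference with its confidence interval, along with the usual summary of currents and ratings by block.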